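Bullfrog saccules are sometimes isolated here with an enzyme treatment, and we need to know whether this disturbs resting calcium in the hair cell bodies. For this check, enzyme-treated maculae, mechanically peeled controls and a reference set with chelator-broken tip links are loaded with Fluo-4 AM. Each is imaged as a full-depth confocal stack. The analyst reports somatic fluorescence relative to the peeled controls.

Outlining whole cells could wrongly clear the enzyme as harmless. Dye beneath the cuticular plate appears to lodge in organelles and stays bright without transduction, masking a cytosolic decrease even after short, room-temperature loading.

1. Reslice unsaturated stacks lengthwise and plot bundle-to-base intensity for several cells per group. The pattern is known from chick, so its extent in frog needs checking.
2. Box each soma from halfway down to just inside its base, because this leaves out the unresponsive zone. If bright specks extend further, lower the upper boundary equally for every group.
3. Reject extremely bright, extruding cells and cells with splayed bundles. Dimness alone is no guide, since lost transduction also causes it.
4. Divide mean box intensity by the peeled-control mean. Using means allows boxes of different sizes.
5. Examine the chelator reference, which shows whether your region responds. Chick cells lose about half their basal signal, but frog cells may differ. If separately scored bundles dim while somata hold steady, search the boxes for specks before passing the enzyme.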